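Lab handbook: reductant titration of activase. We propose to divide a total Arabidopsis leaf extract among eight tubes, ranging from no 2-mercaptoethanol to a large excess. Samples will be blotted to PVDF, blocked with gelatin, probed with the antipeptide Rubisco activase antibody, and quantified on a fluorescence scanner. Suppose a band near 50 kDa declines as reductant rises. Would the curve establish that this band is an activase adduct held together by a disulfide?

It would not. On these blots, the signal at the Rubisco large subunit (RbcL) is stronger without reductant, probably from nonspecific antibody binding. Extra concentrations describe the response without identifying the protein.

1. Include endpoints of 2.1 M 2-mercaptoethanol and an equal volume of water, with empty lanes between treatments to limit reductant spread.
2. Overlay the scan on a total-protein stain. Log any band on RbcL as provisional background, because background there also fades with reductant.
3. If the band matters, probe a duplicate with an unrelated primary from the same host and the same secondary. A matching response points to background. A blank is inconclusive, since antibodies cross-react differently.
4. Run unreduced activase knockout extract at equal RbcL loading, as this is the deciding test. Full persistence means off-target signal, disappearance means dependence on activase, and partial loss may mean a mixture.
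5. Confirm independently that the band contains activase, since dependence alone does not show this.

Fit the curve as reduction of an adduct only after the band has vanished in step 4 and passed step 5.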